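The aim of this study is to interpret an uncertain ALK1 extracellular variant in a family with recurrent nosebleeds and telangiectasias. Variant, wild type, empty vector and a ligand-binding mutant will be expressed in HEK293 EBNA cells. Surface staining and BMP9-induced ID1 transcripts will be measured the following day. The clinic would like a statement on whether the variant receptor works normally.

Declaring normal function from these measurements alone could falsely reassure the family. In a related receptor, a variant can pass in production cells yet fail a reporter assay elsewhere, and severe binding controls do not flag the difference. Whether ALK1 behaves this way is open, so any pass will require confirmation.

All four constructs will be tested in EBNA and an endothelial line at three DNA doses, in triplicate. Both hosts will share one BRE-luciferase readout, schedule, serum regimen and BMP9 treatment, chosen so that wild type clearly exceeds empty vector. Luciferase will be divided by cotransfected β-galactosidase. Activity for each host and dose will be (variant − empty vector)/(wild type − empty vector).

The endothelial finding will prevail if EBNA alone passes the variant at every dose. Lower doses or matched conditions will be adopted if they disclose a defect in EBNA. A pass in both, with the binding mutant failing, will be reported as no defect detected under the stated conditions. Until then, an EBNA pass will leave the variant unclassified.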